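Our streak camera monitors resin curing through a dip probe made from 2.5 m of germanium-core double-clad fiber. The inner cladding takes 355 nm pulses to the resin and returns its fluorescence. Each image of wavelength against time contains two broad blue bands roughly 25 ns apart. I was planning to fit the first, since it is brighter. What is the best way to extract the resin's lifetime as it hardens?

Two bands form because ultraviolet first excites the fiber itself, predominantly where it enters, while the resin's light must await the journey out and back. At 10 ns per meter, that accounts for your spacing. Fitting the brighter band would therefore measure the glass, and the shared blue emission prevents separation by wavelength.

Crop each image in the dark interval, preserve the later band's full rise, and analyze that band against a known dye. Evidence for this comes from a different instrument, so first dip the probe in water and confirm that the retained region stays dark.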